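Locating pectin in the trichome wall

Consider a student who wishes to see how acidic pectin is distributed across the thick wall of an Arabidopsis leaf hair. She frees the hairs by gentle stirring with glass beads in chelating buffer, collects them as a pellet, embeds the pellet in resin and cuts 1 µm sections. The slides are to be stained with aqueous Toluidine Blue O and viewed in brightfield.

The ordinary section protocol applies. Stain for the customary few minutes, rinse, mount in water and read pink-purple regions as acidic pectin, checking the intensity on a first slide as with any resin. An hour is needed when gently stirred trichomes are stained whole and unfixed, since they colour slowly, probably because uninjured cells admit little dye, and can be mistaken for pectin-deficient cells. Here the knife has exposed the wall in every profile. The way the hairs left the leaf therefore gives no reason to prolong staining.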